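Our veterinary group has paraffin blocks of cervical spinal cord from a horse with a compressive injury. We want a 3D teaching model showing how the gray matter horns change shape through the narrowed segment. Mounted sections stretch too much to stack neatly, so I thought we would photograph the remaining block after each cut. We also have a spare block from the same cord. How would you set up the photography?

Use the spare to find the lighting first. The approach below rests on qualitative experience with brain, so it needs confirming in cord.

Viewed head-on, deeper tissue will show through the wax and blur the changes you want. Put a large, even source and the camera to the left and right at Brewster's angle, around 57° from normal, with a polarizer selecting the s-polarized reflection. Expect mostly knife scratches at that exact setting.

Now make the important adjustment. Elevate the source a few degrees and angle it downward, touching neither camera nor polarizer. Compare several elevations on a single face. Keep the one where the gray butterfly is clearest and underlying tissue remains practically invisible. Going far enough to lose every scratch lets depth back in. The butterfly may switch between darker and lighter, so assign labels after securing the source.

Shoot through a telecentric lens, undo foreshortening using a photographed grid, and filter the remaining stripes. Confirm the horn outlines on matching stained sections before cutting the injured segment.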